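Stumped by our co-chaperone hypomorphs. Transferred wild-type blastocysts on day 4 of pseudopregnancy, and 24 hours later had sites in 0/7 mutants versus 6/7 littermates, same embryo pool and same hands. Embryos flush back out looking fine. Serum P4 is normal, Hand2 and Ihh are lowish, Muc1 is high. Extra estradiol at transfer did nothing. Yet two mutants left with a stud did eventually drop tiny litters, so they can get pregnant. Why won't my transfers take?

Most likely your mutants are partly progesterone resistant, as Fkbp52 knockouts are. Low Hand2 and Ihh with high Muc1 despite normal P4 fit weak receptor function, and residual activity would explain the occasional litter.

- Give recipients 2 mg progesterone subcutaneously daily from day 2, transfer on day 4, and include vehicle-treated mutants. Skip the estradiol, which can close the receptive window. Restored markers and sites would support resistance.
- Weak progesterone signaling may also make the uterus receptive late, so use blue dye at 48 and 72 hours in separate mice. Recheck your markers on day 5, and if they have caught up, try transferring then.
- If injections fail, try Silastic progesterone implants for sustained exposure. If markers recover without sites, check Lif and epithelial phospho-STAT3.

For live pups, continue progesterone through day 17, then stop or remove the implants, because it blocks labor.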